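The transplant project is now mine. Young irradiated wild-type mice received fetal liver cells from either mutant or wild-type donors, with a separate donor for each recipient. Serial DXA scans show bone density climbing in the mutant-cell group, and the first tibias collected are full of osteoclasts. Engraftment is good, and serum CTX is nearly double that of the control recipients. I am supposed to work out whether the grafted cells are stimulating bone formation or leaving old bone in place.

I need to put these animals' osteoclasts on bone and measure how much each cell removes. Transplantation doesn't make CTX any safer to interpret. A dense skeleton can give high values while its osteoclasts barely work, probably because it holds so many. CTX divided by TRAcP 5b is an unproven correction, and a trafficking defect could reduce TRAP secretion too. I can check that ratio against my cultures, but the cultures will decide.

1. I'll examine the marrow space by microCT. If bone has filled it, I'll use spleens from both groups. I want about six recipients per group, harvested before their health declines.
2. Before comparing groups, I'll fix a margin for the mutant/control ratio from the variability among controls.
3. I'll seed one million splenocytes per well in 24-well plates with 25 ng/ml M-CSF and 50 ng/ml RANKL, feeding every other day. Mineral-coated wells will run for seven days. They only test mineral dissolution, so I'll also run longer cultures on bone slices and measure CTX in the medium for collagen digestion.
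4. I'll count multinucleated TRAP-positive cells in parallel wells, strip the assay wells with 10% bleach, and measure resorbed area.
5. For each recipient, I'll divide resorption by osteoclast count, then calculate the mutant/control ratio and its confidence interval.

If osteoclasts form and the whole interval is under my margin, resorption is defective regardless of serum. Rudimentary ruffled borders in sections would back that up. An interval crossing the margin means more animals, and poor osteoclast formation points to a differentiation problem.

An interval above the margin on bone means the cells are intrinsically functional, though something in the host could still restrain them. I'd want an increased formation rate by calcein labeling before crediting formation. If I see thick osteoid or cupped metaphyses, I'll also check serum calcium, parathyroid hormone and gastric pH.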